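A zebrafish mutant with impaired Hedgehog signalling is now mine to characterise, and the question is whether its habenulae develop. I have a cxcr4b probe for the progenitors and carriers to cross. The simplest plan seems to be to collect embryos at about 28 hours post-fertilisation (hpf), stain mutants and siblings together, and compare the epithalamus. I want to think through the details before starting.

What would a normal embryo give me to compare against? At 28 hpf it has a few recognisably habenular cells on the left, or none. It also has a cxcr4b patch on each side of the midline, and those are what would catch my eye. Their position suggests pineal projection neurons, though that identity is unproven.

The patches survive in smo b641. In smo hi229, nearly every embryo lacks habenular cxcr4b at 36 hpf. Joining those facts means reasoning across alleles, but it gives me ample reason to distrust an early, normal-looking result in my own line. The collection time is the main thing to change.

First, I will fix at 36 hpf, when normal habenular domains are robust and affected embryos stand out clearly. I will keep some of the clutch growing to 48 hpf.

Second, I will choose siblings at the same developmental stage, so that I don't mistake lateness for loss.

Third, I will run our usual single-probe in situ. Before scoring, I need habenular signal in the siblings and eye signal in the mutants. Paler mutant eyes are acceptable.

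Fourth, I will locate the pineal, set it aside, and rate each lateral domain as normal, smaller or gone. The middle category matters, since shha mutants can lose only part of the signal.

Fifth, I will stain the 48 hpf embryos for brn3a, with the tectum as my internal control. I need this even after a normal cxcr4b result, before I can say that neurons form.

If anyone offers me old 28 hpf images, I will still repeat the stain at 36 hpf. Normal early patches followed by a later deficit would show that early scoring missed a defect. It would not identify the patches or tell me whether progenitors were ever there.

I will request the brn3a probe today and schedule collections at 36 and 48 hpf.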